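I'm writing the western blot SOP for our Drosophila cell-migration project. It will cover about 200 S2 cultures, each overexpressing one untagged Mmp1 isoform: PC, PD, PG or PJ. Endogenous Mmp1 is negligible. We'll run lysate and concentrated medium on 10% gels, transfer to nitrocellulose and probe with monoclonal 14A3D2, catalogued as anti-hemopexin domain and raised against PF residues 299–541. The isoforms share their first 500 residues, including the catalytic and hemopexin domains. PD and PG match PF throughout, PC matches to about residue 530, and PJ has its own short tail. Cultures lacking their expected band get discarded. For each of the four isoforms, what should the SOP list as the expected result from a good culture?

Because a missing band gets a culture thrown away, what matters is whether a good culture could give a blank lane. Secretion could empty the lysate, and membrane tethering could leave little in the medium, but you are running both fractions. A 10% gel and nitrocellulose suit proteins of roughly 60 kDa, and a general transfer failure would show across the blot. Negligible endogenous Mmp1 also means that a convincing band should come from the construct.

The remaining possibility is that the isoform is present but lacks the epitope. The catalogue description is reassuring at first, since all four share the hemopexin domain. However, the immunogen runs to residue 541, which is 41 residues beyond the shared sequence. A monoclonal recognises one site, and the label may simply describe the fragment injected. Nothing you have given maps that site.

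PD and PG contain the whole immunogen, so its position does not matter for them. PC and PJ should both react if it lies before residue 500. If it lies between about 500 and 530, PJ would be missed, and if it lies beyond 530, both would be. Most of the immunogen is shared, but exposed tails can be good antigens, so length alone gives little assurance. Every good culture of an affected isoform would then look like a failed transfection, and repeating the blot would only repeat the error.

List a band near the predicted size, in lysate or medium, for PD and PG; I am confident of those. For PC and PJ, list "14A3D2 reactivity unestablished; a blank is not grounds for discarding." Either could lack the epitope, with PJ at greater risk, though neither is proven negative. Score those two with an antibody against the shared catalytic domain, expecting a band in at least one fraction.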